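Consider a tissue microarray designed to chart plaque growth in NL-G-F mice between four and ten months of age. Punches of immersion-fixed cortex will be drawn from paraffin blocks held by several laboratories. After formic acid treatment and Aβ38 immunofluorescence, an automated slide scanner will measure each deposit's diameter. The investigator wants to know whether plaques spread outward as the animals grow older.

Sharing a slide standardises staining, but each punch retains its fixation history. In these mice, paraformaldehyde yields diffuse Aβ38 halos, whereas Bouin's and Davidson's yield compact plaques. Mixing them can therefore mimic or conceal growth.

Sort the blocks by fixative first. Before interpreting edges, add punches from mice with one hemisphere fixed in paraformaldehyde and the other in Bouin's, processed and scanned identically. Which appearance is native remains unknown. Where the pairs differ, report diameter as fixative-dependent, and in every case compare ages only within one fixative.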